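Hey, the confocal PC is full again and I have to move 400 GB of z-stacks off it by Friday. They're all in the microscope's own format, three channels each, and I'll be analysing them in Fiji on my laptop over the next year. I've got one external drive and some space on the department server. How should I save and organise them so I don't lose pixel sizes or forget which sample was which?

Keep the files in the microscope's own format and put a full copy on both the server and the external drive. Fiji reads the originals through Bio-Formats, including pixel sizes, whereas ordinary TIFF exports can lose them.

1. Check today that the server has 400 GB free and is backed up. If not, ask IT for more or buy a second drive. Use exFAT if the drive must move between Windows and Mac, remembering that reformatting erases it.
2. Make one folder per experiment, named with the date and a short description, containing raw and analysis subfolders. Keep companion files together and don't rename them, as that can break multifile datasets.
3. Copy with robocopy or FreeFileSync, allowing a night for the server.
4. While you still remember, make a spreadsheet listing each file and series, sample, treatment, replicate, stain in each channel and notebook page. Store it with both copies.
5. Verify the copies by checksum or content comparison. Open a few on your laptop and check pixel size and z-step under Image Properties against the microscope software.
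6. Only then clear the PC, and make the raw folders read-only.

For analysis, copy one experiment at a time to your laptop and tick "Use virtual stack" for large files. If Bio-Formats struggles with any, export those as OME-TIFF before Friday, while you have the microscope software handy, and keep the originals too.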